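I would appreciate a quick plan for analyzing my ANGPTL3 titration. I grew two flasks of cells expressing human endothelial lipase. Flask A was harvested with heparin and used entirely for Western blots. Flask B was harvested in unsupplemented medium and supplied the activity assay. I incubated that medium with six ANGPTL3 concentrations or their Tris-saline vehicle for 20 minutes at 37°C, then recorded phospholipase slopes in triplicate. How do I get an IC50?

Normalize to your vehicle wells and fit the usual dose-response curve. An extra baseline would be needed if some assay tubes contained heparin, which can make soluble endothelial lipase decay faster even as it prevents ANGPTL3 inhibition. Your heparin went only into flask A, and none of that material reached the assay. Subtract the blanks, compute 1 − (ANGPTL3 slope / vehicle slope) at each dose, and fit a four-parameter logistic curve against log concentration. The vehicle wells already cover ordinary decay over those 20 minutes, so no further correction is required.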